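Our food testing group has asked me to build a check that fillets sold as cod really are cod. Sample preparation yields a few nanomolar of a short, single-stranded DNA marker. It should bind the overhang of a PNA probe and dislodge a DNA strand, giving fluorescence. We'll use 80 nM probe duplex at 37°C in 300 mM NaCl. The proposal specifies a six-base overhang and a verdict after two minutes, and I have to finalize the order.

A two-minute verdict could make real cod look mislabeled. That schedule fits DNA-only probes, which reach around 10⁶ M⁻¹s⁻¹ with six bases. DNA displaces DNA from PNA far more slowly, and the overhang keeps paying off through ten bases, where the rate merely approaches 10⁵ M⁻¹s⁻¹.

I'm therefore ordering ten, choosing a marker region that keeps the PNA from being purine-rich or self-complementary. Our probe is in large excess, so t90 ≈ 2.3/(kR) applies. With R at 80 nM, I get about five minutes as a best case and sixteen at 3 × 10⁴ M⁻¹s⁻¹. I'll pencil in twenty.

The marker must match on both sides of the overhang–duplex junction, since a mismatch there would slow it sharply. It might also fold, and my estimates only cover a few unstructured sequences. I'll follow pure synthetic marker every 20 seconds for at least an hour, establish full signal with an annealed control, and fit an exponential rise for k_obs. If doubling the probe doubles k_obs, I'll use 2.3/k_obs at 80 nM as our minimum wait.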